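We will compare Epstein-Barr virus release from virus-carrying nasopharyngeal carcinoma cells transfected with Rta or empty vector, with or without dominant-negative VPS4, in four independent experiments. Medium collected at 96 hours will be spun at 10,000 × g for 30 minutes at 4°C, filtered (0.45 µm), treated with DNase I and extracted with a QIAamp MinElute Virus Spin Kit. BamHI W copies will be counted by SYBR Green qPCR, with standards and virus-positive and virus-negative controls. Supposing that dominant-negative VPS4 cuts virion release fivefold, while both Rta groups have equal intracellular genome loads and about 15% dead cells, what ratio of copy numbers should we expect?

My first concern is that the dead cells will spill replicated viral DNA, which the qPCR would count just like virion DNA. However, the spin and filter remove nuclei and large debris, and DNase I digests exposed genomes before extraction. Chromatin fragments and small vesicles could protect a little, but I would expect most unpackaged DNA to be gone.

I also wonder about filled capsids leaking from dead cells, since these resist DNase and pass the filter. With equal death and genome loads, they should add a roughly similar background to both groups and compress the ratio. A background equal to 5% of the uninhibited virion signal would give 105/25, or about 4.2-fold. To shrink the difference to twofold, it would have to reach 60%. That seems unlikely with 85% of cells intact, only some genomes packaged, and many capsids retained in nuclear debris. The BamHI W repeats multiply both counts equally, so they cancel.

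I would therefore expect Rta plus dominant-negative VPS4 to give about one fifth of the copies seen with Rta alone, a ratio near 0.2, or slightly higher with residual background. Both groups without Rta should be low, reflecting spontaneous reactivation.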